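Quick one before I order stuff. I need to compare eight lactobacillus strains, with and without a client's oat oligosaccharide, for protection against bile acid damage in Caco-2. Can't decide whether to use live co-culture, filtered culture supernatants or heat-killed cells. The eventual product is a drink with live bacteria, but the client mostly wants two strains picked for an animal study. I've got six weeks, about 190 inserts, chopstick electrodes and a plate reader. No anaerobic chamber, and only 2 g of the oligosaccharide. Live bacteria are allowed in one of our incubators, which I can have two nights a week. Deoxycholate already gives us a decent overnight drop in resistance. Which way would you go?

I'd screen all eight as filtered supernatants, then confirm the best three live. Supernatants capture what each strain makes from the oligosaccharide without overgrowing your monolayers or tying up the incubator. Heat-killed cells can't ferment it and say least about a live drink.

Seed staggered batches now, since differentiation takes three weeks. Meanwhile, check growth on the oligosaccharide in glucose-free MRS, using filled, capped tubes. Make supernatants in 5 mL of low-glucose MRS with or without 1% oligosaccharide, which uses 1.2 g for three batches. Record the OD, neutralise to pH 7.4 and filter. Start at 10% apically, two hours before deoxycholate, after checking that the cells tolerate that much broth.

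Sixteen treatments plus four controls (unchallenged, deoxycholate alone, and deoxycholate with each uninoculated broth), in duplicate over three runs, take 120 inserts. Rank on TEER retained, backed by FITC-dextran flux.

That leaves 60 for three live runs and ten for pilots. Start around 10⁵ cfu/mL of washed bacteria in antibiotic-free medium, since they multiply overnight and a heavy inoculum can hide the oligosaccharide's benefit. The best dose may differ for your strains and bile acid, so pilot one strain in tenfold steps from 10⁴ to 10⁷ under deoxycholate, with and without oligosaccharide. Include HEPES and check the final pH, because acid can precipitate deoxycholate and mimic protection. If they overgrow, pretreat for four hours and wash before challenging.

Supernatants will miss protection that needs cell contact, bile acid binding or an acidic pH, so if nothing stands out in the first run, switch the remaining inserts to a live screen.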